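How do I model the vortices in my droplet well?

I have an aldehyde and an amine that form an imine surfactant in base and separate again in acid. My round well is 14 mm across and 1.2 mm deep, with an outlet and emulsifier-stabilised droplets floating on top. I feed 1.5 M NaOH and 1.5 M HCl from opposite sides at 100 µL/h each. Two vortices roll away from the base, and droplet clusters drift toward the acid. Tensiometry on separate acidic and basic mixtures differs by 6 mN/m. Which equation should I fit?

Videos of a millimetre-deep layer with opposed molar feeds can show paired vortices even when no surfactant forms. Fitting a Marangoni equation now could therefore give your imine credit for flow caused by the feeds.

Check the scales first. With depth h, width L and viscosity μ, your feed rate Q gives Q/(hL), or about 2 µm/s. Your feeds differ in density by roughly 40 kg/m³, so buoyancy, Δρgh³/(48μL) with g for gravity, could reach about 1 mm/s before dilution. Surface tension gives Δγh/(4μL), but your 6 mN/m is only a ceiling, and the working difference may be far smaller. Don't dismiss buoyancy because the surface moves away from the denser feed. The single-roll picture that predicts the opposite may fail in a round well with an outlet and two feeds heavier than the bath.

Then do these runs, holding depth and feed rate constant.

1. Leave out the aldehyde, and in another run leave out the amine, with acid and base still flowing. These runs matter most, because whatever persists in both does not need the imine.
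2. Switch the inlets around and see whether the pattern follows.
3. Feed water in place of the acid, then the base, then both. You may still see lobes. Water takes away both chemistry and density contrast, so it won't tell you which mattered.

For every run, make a particle image velocimetry map averaged over about two minutes, and separately log where clusters form, travel and break up. You may well find that the vortices survive while clustering requires the imine. Look at speeds as well, since the imine could add to a flow it did not start.

Even then you won't have proved buoyancy, as reaction heat, salt gradients and your emulsifier are still present. Match both feeds to the bath density, or reverse the contrast, with a solute that has little surface activity. If the vortices weaken or reverse, put buoyancy in your model.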